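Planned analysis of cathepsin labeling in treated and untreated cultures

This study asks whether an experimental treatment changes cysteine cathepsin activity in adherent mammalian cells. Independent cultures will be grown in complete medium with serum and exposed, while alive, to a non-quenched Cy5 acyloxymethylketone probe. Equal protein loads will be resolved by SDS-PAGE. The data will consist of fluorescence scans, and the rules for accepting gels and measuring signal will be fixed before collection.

Each condition will include vehicle alone, the active probe and its nonreactive amide analog. Probes will be applied at 1 µM for four hours, following one hour with either 50 µM JPM-OEt or 0.1% DMSO.

Gel acceptance will not require a blank amide lane. Such probes can label serum albumin with no warhead reaction, and denaturation leaves that signal in place. We therefore anticipate strong fluorescence near 66 kDa with both active probe and amide, regardless of inhibitor. Vehicle alone should be essentially dark. Amide labeling at cathepsin sizes, roughly 24–35 kDa, will be investigated before scoring.

The outcome will be the background-subtracted intensity of each band that is both suppressed by inhibitor and unlabeled by the amide. Whole-lane sums would inflate activity and shrink fractional changes. Albumin will be recorded separately from uncropped scans, because the available evidence is qualitative and supplies no correction factor.

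Should background obstruct measurement, we will consider the quenched probe GB119. Its albumin band should be weak, but it mainly reports cathepsin L.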